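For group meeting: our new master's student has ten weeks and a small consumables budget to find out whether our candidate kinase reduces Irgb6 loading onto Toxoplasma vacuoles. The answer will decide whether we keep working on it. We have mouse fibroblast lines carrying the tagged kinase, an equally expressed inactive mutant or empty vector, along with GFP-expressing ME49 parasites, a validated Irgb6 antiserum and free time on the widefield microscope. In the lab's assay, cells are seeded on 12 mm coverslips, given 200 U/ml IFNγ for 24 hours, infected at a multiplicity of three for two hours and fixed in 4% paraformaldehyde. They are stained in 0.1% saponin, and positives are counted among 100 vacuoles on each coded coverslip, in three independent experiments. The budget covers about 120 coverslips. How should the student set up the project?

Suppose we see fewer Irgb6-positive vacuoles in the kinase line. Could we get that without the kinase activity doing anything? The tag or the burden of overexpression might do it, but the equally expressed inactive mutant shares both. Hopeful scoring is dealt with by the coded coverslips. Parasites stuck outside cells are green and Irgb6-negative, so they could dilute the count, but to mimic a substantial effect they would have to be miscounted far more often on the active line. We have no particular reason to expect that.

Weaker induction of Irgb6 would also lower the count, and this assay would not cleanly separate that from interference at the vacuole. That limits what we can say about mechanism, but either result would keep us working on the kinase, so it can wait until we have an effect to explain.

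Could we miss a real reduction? That depends on how hard we drive the process that the kinase has to oppose. IFNγ sets the supply of Irgb6 and its partners, while the amount of kinase is fixed. If 200 U/ml supplies far more than loading requires, the kinase could disable a good share with little visible change. A vacuole that lost half its coat would also still count as positive. We don't know that the assay is saturated, but replication would not reveal it, and a negative ends the project.

The student should first spend about 16 coverslips titrating IFNγ on empty-vector cells, including zero and going down from 200 U/ml in fivefold steps until loading disappears. The readout will be background-subtracted Irgb6 intensity at fixed exposure, on vacuoles chosen by GFP and phase contrast. Three lines at the lowest reliable dose, another on the rising curve and 200 U/ml, in duplicate across three experiments, take 54 more. We stop only if the kinase matches both controls in intensity at the limiting doses too.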